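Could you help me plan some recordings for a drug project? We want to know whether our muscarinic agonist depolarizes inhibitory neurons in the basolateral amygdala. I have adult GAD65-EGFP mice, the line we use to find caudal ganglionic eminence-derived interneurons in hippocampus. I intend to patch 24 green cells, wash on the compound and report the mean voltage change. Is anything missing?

You need each cell's identity. In this nucleus, roughly a third of the line's green cells appear to be principal neurons, so your mean would blend two classes. That estimate is thinly supported, so first stain sections from several mice for CaMKII and find the positive fraction of green cells, p. Patch at least 24/(1 − p) cells, provisionally 36, filling each with biocytin. Sparse spines and VGAT-positive boutons identify interneurons, while dense spines and CaMKII identify principal neurons. Report drug responses separately for interneurons, principal neurons and unresolved cells.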